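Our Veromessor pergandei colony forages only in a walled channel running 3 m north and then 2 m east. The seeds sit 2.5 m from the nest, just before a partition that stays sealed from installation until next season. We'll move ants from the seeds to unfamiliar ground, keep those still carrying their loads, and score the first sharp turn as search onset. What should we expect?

Handling might put ants off homing, but those that keep their seeds are likely still to be trying. The channel's shape raises a different question, because an animal that learns a journey in two stages may turn merely to begin the second. In this species, foragers from bent routes can switch to the next leg's bearing on strange ground, probably by path integration, after only 40–80% of the distance to the bend. Scoring that as search puts it a segment early.

That requires the ants to have walked a bend, though, and your partition stops them before the corner. Their whole homeward route is one southward run, with no further leg to take up.

Expect them to head roughly south, turn, and then spread in various directions. Lay out the fictive nest 2.5 m south of release, and score the first sharp turn as search onset, just as you planned.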